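Weakening a cytokine does not guarantee that a fused antibody will restore its activity on the cell it anchors to, an effect called cis rescue. IL-12 has two subunits: p40 engages the receptor chain IL-12Rβ1, and p35 engages IL-12Rβ2. On PD-1-positive reporter cells, a strongly attenuated p35 mutant that still binds cells well gains essentially nothing from anti-PD-1 targeting. A p40 mutant with severely impaired cell binding becomes much more potent than its untargeted counterpart. This holds for both mouse and human IL-12. The mouse p35 mutant, Y163A/K166A, even binds isolated IL-12Rβ2 poorly, so it looks like a binding mutant until it is put on cells. Choosing by reduced potency or single-chain affinity can therefore select a mutant that targeting does not rescue.

The likely reason is that the antibody replaces lost attachment and adds little to a mutant that is already attached. Alternatively, this p35 mutation may damage signaling too severely for rescue, regardless of binding.

1. For PD-1-targeted IL-12, choose the low-binding p40 design over the p35 design that retains binding. In mouse IL-12, p40 E81A/F82A works. Aim it at IL-12-responsive cells with high PD-1, because the advantage disappears when PD-1 is absent or blocked. Expect a large gain, although full wild-type potency isn't established.

2. For new mutants, compare binding with wild type by flow cytometry on intact cells carrying the complete receptor. Leave off the targeting antibody, which masks differences in cytokine binding on antigen-positive cells. Try mutants with strongly reduced cell binding first. They must retain some ability to signal, since anchoring cannot rescue a cytokine that is incapable of signaling.

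3. Before committing to or discarding a new design, titrate its targeted fusion beside a matched irrelevant-antibody fusion on responsive, antigen-positive cells, up to doses that signal. A clear potency gain with targeting means rescue, and overlapping curves mean none on those cells.

The mouse p40 mutant is also rescued in cis on activated primary CD8 T cells. The p35 failure is established only on reporters, which carry more PD-1 and more IL-12 receptor than tumor CD8 T cells, although in a similar ratio. Whether cell binding predicts rescue for other mutations, cytokines, anchors or fusion geometries isn't established, so use it there to rank candidates rather than exclude them. Potency and single-chain assays remain fine for measuring attenuation and locating a defect. When the goal is cis rescue, start with the mutant that binds intact cells poorly but can still signal, and for PD-1-targeted IL-12, use the p40 design.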